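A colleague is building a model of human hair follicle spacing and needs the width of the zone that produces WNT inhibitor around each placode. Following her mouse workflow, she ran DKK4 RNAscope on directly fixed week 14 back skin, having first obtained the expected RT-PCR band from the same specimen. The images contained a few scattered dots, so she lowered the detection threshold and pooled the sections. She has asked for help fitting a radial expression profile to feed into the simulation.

Most people would start by fitting a curve to the pooled dots, but here that would probably give the model a width made from background. Although Dkk4 is abundant in mouse placodes, DKK4 is essentially undetectable in sections of uncultured human fetal skin, even where other WNT targets are expressed. Her band is compatible with this, since endpoint PCR amplifies very rare transcripts. I recommend the following work before any fitting.

1. Restore the original threshold and compare the dots with a negative control probe.
2. Look up DKK4 in human fetal skin sequencing data, reading the raw counts and the fraction of placode cells that are positive. Expect almost nothing.
3. Locate placodes with EDAR, FGF20 or SHH on the same or neighbouring sections. Good signal also establishes that the RNA is preserved.
4. Test the probe on human skin made to express its target. Keep fresh explants on filters at 37°C for about 20 hours in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, with a parallel vehicle control.
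5. Using species-matched probes, stain embryonic mouse skin, native human skin, vehicle explants and treated explants together. The signal should be strong, undetectable, weak and clearly increased, in that order.
6. If treated explants stain and EDAR-positive native placodes do not, record DKK4 as below detection and fit no profile. If treated explants also fail, resolve the probe or stimulation problem first.

She should not take the width from the explants, because culture itself raises DKK4. Any replacement inhibitor needs its own confirmation in uncultured human tissue, and until then the model should treat the width as unknown. Nor should she claim that DKK4 plays no part in spacing. The evidence is thin, and a blank stain cannot exclude trace expression, a brief pulse or a function.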